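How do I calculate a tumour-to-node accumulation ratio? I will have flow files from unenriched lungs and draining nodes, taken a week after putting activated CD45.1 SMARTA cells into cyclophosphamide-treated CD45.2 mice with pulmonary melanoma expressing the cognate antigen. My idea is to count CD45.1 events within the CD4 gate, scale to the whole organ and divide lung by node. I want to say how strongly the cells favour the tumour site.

Your ratio will come out too low. Many donors in this system have no CD4 by one week, and their share is larger in lung than in node, so the missing cells do not cancel when you divide.

Remove the CD4 parent gate. Select all live CD45.1-positive events, setting the boundary on mice without donor cells, and only then split by CD4 in unstimulated samples. Compare digested with undigested splenocytes, since enzymes sometimes strip CD4. Calculate your main ratio from total donors per organ, and show each subset's ratio beside it.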